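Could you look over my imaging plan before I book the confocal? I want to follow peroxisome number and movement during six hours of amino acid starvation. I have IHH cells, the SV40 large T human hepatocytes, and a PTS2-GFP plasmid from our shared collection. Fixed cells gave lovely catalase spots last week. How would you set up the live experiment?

Change either the reporter or the cells. IHH lacks the PTS2 receptor PEX7, so expect your GFP to flood the cytosol even in fed cultures. Last week's spots appeared because catalase travels by PTS1.

For counting and tracking, the simplest fix is a PTS1 reporter. Confirm that it overlaps catalase, then film fed and starved dishes with identical settings. If you want to keep your plasmid, use HepG2 or control skin fibroblasts.

Only one IHH stock has been characterized this way, so test yours beside HepG2 by co-staining thiolase and catalase. Hazy thiolase with sharp catalase indicates selective PTS2 failure. Co-transfecting PEX7 with your reporter should then produce spots after three days.

Be careful about calling the starvation response normal if you stay with IHH. Although its β-oxidation is preserved, it is markedly deficient in plasmalogens and phytanic acid α-oxidation. Either alternative will serve for α-oxidation. For plasmalogens, choose fibroblasts, and trust HepG2 only after assaying it against them, because its levels can be very low.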